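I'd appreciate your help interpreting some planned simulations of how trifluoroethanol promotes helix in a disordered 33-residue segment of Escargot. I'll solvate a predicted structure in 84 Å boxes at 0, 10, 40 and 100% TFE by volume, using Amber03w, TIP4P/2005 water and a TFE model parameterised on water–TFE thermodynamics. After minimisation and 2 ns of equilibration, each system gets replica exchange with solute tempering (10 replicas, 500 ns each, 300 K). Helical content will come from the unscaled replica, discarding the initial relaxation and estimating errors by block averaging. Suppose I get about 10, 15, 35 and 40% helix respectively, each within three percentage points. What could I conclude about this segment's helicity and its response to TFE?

Let's trace where the helix in our final number comes from. Some enters with the predicted structure, since predictors often give disordered segments too much helix. Two nanoseconds won't erase that, but 500 ns of solute tempering with the relaxation discarded should remove much of it. Memory is likeliest at high TFE, where a persistent helix could give deceptively steady blocks. An extended starting structure would test this.

Next, the force field decides how much helix survives. Amber03w was balanced for helix and coil with TIP4P/2005, so we have reasonable grounds for trusting low helicity in water, though not exactly 10% for this sequence. Adding TFE changes matters. Fitting water–TFE thermodynamics constrains how the solvents mix, but doesn't establish how strongly TFE coats side chains or competes for backbone hydrogen bonds. Those interactions produce the very effect we're measuring, and in neat TFE the water calibration offers little protection.

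How much error would matter? Roughly 0.1 kcal/mol per residue across a ten-residue helix changes its statistical weight about fivefold at 300 K. In a simple two-state picture, that turns 10% into more than 35%. An error of that size is quite plausible, and excess helix stabilisation would look perfectly converged. Finally, we keep the unscaled replica and average its blocks, which captures sampling noise while leaving all of that bias outside the error bars.

We can conclude that this model predicts a mostly disordered segment whose helicity rises with TFE, mainly between 10 and 40%. The steps from 10 to 15% helix and from 35 to 40% are not clearly resolved. The direction is probably real, but we cannot assign those percentages or that fourfold gain to the actual peptide, which could be considerably less helical. For that we need circular dichroism on the same segment across the same TFE series.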